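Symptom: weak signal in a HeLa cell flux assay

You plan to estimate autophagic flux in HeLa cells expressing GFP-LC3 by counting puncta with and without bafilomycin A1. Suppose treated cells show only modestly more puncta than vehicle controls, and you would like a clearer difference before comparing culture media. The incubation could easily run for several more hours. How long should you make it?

Check before lengthening the treatment. A bigger response in normal cells does not show that all of it comes from autophagy. In Dictyostelium expressing GFP-Atg8, 1 μM concanamycin B needs about two hours to clearly block flux, by which time it also mildly changes puncta counts in atg1 knockouts that cannot build autophagosomes. Whether HeLa cells do likewise with bafilomycin is not established, so find your timing in your own cells.

1. Obtain a matched autophagy-null line expressing the same GFP-LC3 reporter.
2. Give both lines your planned dose or vehicle for more than one duration, in independent repeats.
3. For each line and duration, subtract the vehicle count from the inhibitor count. Raw counts do not tell you what the drug did.
4. Ask whether the null's change is appreciable beside the normal-cell effect you want to interpret.

If the null barely responds, time the assay by accumulation in normal cells. Otherwise, use a shorter exposure that spares the null and still gives measurable accumulation, and report flux as a relative value.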